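A hasty reader would take a more heavily loaded drug film to deliver more drug. Yet a slowly disintegrating gel packed with amorphous nanoparticles of a poorly soluble drug can release less in total, probably because the drug precipitates before escaping.

Soap-like compounds offer a second surprise. Their binding to bacterial lipids is measured by the glow of a displaced dye, which can brighten and then fade as more compound is added, probably because mixed clusters trap the dye. In both cases, crowding a material that dislikes water can reduce the response.

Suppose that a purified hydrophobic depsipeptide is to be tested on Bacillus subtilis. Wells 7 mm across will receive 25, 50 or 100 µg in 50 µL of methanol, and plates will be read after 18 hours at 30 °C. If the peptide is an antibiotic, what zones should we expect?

Every dose is a heavy load of a water-shy substance. Such a series can lie wholly beyond the best response, so that adding material subtracts from the result. The well corresponds to the loaded film, and the zone to the drug released or the dye's glow. We cannot count on growing zones, or even equal ones, and three blanks could get an antibiotic discarded.

A hydrophobic peptide's zone can peak at a few micrograms and vanish at ten times that dose. The evidence is narrow and the cause unknown, although a solubility limit alone would give a plateau. Test 0.05, 0.5, 5, 50 and 100 µg, always in 50 µL. Then add twofold steps on either side of the best dose, and report the lowest, best and highest active doses.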